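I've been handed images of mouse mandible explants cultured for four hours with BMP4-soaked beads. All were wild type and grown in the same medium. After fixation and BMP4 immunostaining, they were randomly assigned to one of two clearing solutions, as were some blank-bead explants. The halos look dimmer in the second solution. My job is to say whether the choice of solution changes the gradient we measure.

A dimmer halo around an equally loaded bead makes me ask whether one group's beads ran down. That can happen when living tissues differ in ways that speed release or destabilise the protein while the gradient is forming. In that case I would need bead-edge readings and earlier fixation times before blaming the tissue.

But these groups only came into being after fixation. While the beads were delivering protein, all the explants had the same conditions, and random assignment leaves only chance differences in supply. A clearing solution cannot change what a bead released beforehand. It can quench fluorescence, alter transparency or shrink the specimen, and those are the effects I was asked to assess.

So I'll compare the endpoint directly. I'll confirm matching acquisition settings, mask the beads, average in 10 µm rings and subtract each solution's blank-bead background. After scaling to one common reference, I'll calculate an area and decay slope per explant and report the group differences with confidence intervals. No new cultures are needed.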